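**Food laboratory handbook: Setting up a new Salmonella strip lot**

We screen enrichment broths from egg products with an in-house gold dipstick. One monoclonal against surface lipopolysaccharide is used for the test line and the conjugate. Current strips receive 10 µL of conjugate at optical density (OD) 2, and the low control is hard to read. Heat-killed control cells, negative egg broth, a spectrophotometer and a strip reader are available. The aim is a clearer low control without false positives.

The same antibody sits on both sides of this sandwich. Conjugate reaches the antigen first and may cover sites needed for capture, so adding antibody per particle or gold per strip can weaken the line. Repeated epitopes and washing do not guarantee protection.

The direction is not predictable. Salmonella strips can improve up to a background limit around OD 4–6, whereas some viral strips do best near 0.5. Evidence is sparse and differs by lab, so test both ways.

1. Titrate antibody onto OD 1 gold and challenge with salt. The lowest amount keeping A540/A620 near its unaggregated value, about 3, is the reference loading. It establishes stability only.
2. Make blocked, washed conjugates at 0.5, 1, 1.5 and 2 times that loading. Inspect the spectra, because sparsely coated gold can aggregate.
3. Test every conjugate at OD 0.5, 1, 2, 4, 6 and 8, using 10 µL throughout. This step matters most, because both factors set the detector dose. Add loadings if needed to bracket the current one.
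4. Record nominal antibody per strip as loading (µg per mL at OD 1) × OD × 0.010 mL, so recipes can be compared.
5. Run blanks and positives at least in duplicate, including a low level of killed cells in egg broth. Weak samples should be the most vulnerable to masking.
6. Map signal and background against both factors. Fading with more detector suggests masking. Strengthening on sample dilution instead suggests the classical hook or matrix interference.
7. Choose the strongest stable condition with clean blanks. Extend the grid if it falls at an edge, since the optimum may lie beyond.
8. If the line remains faint, try more capture antibody or another running buffer, as either may improve capture.
9. Compare old and new lots on replicated serial dilutions, because a darker line alone does not establish a lower detection limit.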